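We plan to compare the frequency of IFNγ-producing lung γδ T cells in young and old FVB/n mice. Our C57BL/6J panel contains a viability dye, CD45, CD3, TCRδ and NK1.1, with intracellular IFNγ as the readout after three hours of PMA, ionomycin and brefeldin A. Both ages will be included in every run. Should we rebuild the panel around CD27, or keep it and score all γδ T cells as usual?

Day-to-day variation in stimulation won't masquerade as ageing, since each run includes both ages.

You are moving a subset marker between strains, which can change the cells it selects. NK1.1 favours IFNγ-biased cells in C57BL/6J but IL-17-biased cells in FVB/n, so live sorts from your strain should use CD27 without requiring NK1.1.

That error needs a surface marker to substitute for the cytokine, however. You stain IFNγ itself, and NK1.1 determines neither your numerator nor your denominator. Keep the panel, gate live, single CD45⁺ CD3⁺ TCRδ⁺ cells, and report the IFNγ⁺ percentage for each mouse.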